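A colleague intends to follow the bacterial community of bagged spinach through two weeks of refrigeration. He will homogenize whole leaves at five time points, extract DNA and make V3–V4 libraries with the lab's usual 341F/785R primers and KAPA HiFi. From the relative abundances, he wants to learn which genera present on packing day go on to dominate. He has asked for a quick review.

The weak point is the leaf DNA in the homogenate, especially on packing day, when bacteria are fewest. These primers amplify organelle genes, which take nearly all the reads in grapevine crown galls. Expect that risk in spinach too.

He should align primers to spinach organelle rRNA genes and replace 785R with one whose final 3′ base fits bacteria but not chloroplast. In galls, this removes nearly all chloroplast reads while leaving mitochondrial ones. Its performance in spinach needs checking, and labs have had mixed results.

KAPA HiFi edits terminal mismatches, so the primer needs one phosphorothioate bond between its last two bases. Plain Taq is another option. Both precautions are borrowed from other templates and unconfirmed for chloroplast. The gall primer's success in a proofreading mix, apparently without protection, is unexplained and no reason to skip them.

After checking his target genera against SILVA, he should sequence three packing-day extracts and a blank with both pairs under matched conditions, counting bacteria, chloroplast and mitochondria separately. If chloroplast nearly disappears, he should switch and size the run from the lowest bacterial share.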